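To find where proteins touch RNA, mass spectrometrists search for peptides carrying RNA remnants from a prepared list. The digestion predicts one phosphate per nucleotide, but the commonest remnant can carry two, possibly from breakdown of longer pieces. It goes unreported.

Fly geneticists count germ cells with an antibody that recognises one species' version of a protein. In hybrids, young germ cells may display only the other parent's version, so occupied tissue looks empty. Both tools say "nothing here" when they meet an unfamiliar form.

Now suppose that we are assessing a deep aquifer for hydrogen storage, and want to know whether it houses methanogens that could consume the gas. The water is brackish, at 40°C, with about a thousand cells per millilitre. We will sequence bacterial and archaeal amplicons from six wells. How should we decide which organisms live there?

You might delete published contaminant genera and keep the rest. But that list is our antibody, and it was raised, so to speak, against bacteria. Archaea, methanogens included, also turn up in extraction blanks. Like the unlisted remnant they escape recognition, only here the undercount is of contamination, so we could reject a storage site over organisms that we introduced.

Surviving the list doesn't establish residence, however suitable the water. Sequence field, drilling water, extraction and no-template controls with both primer sets, even without visible product. Compare exact variants before filtering, and call methanogens probable residents only if they recur in samples and are absent from those controls.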